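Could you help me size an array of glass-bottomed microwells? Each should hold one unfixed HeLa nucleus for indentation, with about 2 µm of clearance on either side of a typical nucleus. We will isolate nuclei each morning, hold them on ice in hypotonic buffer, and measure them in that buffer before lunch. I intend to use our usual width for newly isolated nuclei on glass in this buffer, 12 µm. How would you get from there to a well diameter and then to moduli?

The natural first move is to add the clearance to your usual width, and here that is correct. It goes wrong when fresh dimensions are applied to HeLa nuclei kept at −80 °C in 70% glycerol, which are about a quarter narrower and a third shorter soon after dilution into their original buffer. Yours go from isolation to the instrument in one morning and one buffer, so your reference width describes the very material you will load.

Here is the plan.

1. Draw the wells at 12 + 2 + 2 = 16 µm across. Look at the spread behind your average to confirm that the larger nuclei will enter, and allow for your fabricator's tolerance.
2. Keep the walls low enough for the cantilever to reach a nucleus without touching the rim.
3. Load the nuclei in your hypotonic buffer, let them adhere for a fixed time, and wash gently. Skip wells containing debris, damaged nuclei or pairs.
4. Record the width of each nucleus optically and its height by atomic force microscopy. An average is adequate for drawing wells, but individual size enters the modulus calculation.
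5. Collect force curves with consistent settings, and fit them with a contact model that includes adhesion, using those individual dimensions.
6. Image a few nuclei in three dimensions to check the geometry. Calculated and imaged contact radii should agree to within about 15%.
7. Repeat on independent isolations, and look for agreement in both size and modulus.

Your schedule gives every sample the same handling and buffer, so the preparations can be compared directly. There is no reason to scale the width down, add a recovery period or run storage controls. Go ahead with 16 µm wells.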